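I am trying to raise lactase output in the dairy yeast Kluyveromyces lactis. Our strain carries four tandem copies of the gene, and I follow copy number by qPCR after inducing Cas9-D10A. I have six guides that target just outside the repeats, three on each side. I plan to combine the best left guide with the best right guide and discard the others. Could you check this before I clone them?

Extra copies arise when a nick breaks a replication fork and it restarts in the wrong repeat. Two strong nicks can give less than their summed gains, or fail entirely, so keep your other guides. Measure each alone in your actual strain, as copies gained per generation. Pair the strongest with an opposite-flank guide having a third to half its rate. Try a weak partner too, since a nearly inactive guide can multiply the gain. The evidence comes from a few Saccharomyces pairs, so compare combinations in your species and keep the fastest.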